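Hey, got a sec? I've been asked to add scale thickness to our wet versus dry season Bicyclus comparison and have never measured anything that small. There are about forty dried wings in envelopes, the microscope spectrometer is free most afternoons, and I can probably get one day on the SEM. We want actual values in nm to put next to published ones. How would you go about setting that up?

I'd get thickness from reflectance spectra for all forty wings and use the SEM day to calibrate them on a subset. Published values usually mean the lower lamina, the flat sheet forming the scale's underside, so check that yours do and match their wing region, scale type and method. Expect roughly 100 to 250 nm.

Take five scales per wing from one defined spot, keeping cover and ground scales separate, recording sex and coding the samples to hide season. Lift them with an eyelash or fine needle and lay them underside up on a black background. Using a 20x objective, measure a flat patch about 10 µm across, from 400 to 800 nm. Take dark and calibrated mirror references every half hour, since a diffuse white standard distorts the intensity.

Fit each spectrum with a thin film model, using a chitin index of about 1.56 and letting thickness and overall brightness vary. As a sanity check, the first minimum falls at 3.12 times the thickness, so a dip at 470 nm means about 150 nm. Fitted values can run 20 to 25 nm above sectioned ones, which matters beside published numbers. That offset is unexplained and doesn't appear in every lab, so check yours on the SEM. Melanin raises the index, so dark scales especially need that check.

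For that, choose about twelve measured scales spanning both seasons and the full thickness range. Cut them with a fresh razor or fracture them under liquid nitrogen, mount them edge up on carbon tape, and coat with 3 to 5 nm of platinum. Start at 3 to 5 kV and 50,000x, looking squarely at the edge, and allow for the coating on both faces. Prepare spares beforehand, because finding clean edges eats the day. If there's a steady offset, estimate it from eight scales and test it on the other four. If the methods then agree within about 10 to 15 nm, report the optical values with that validation, both raw and corrected. If the edges smear, the offsets are erratic or the spectra won't fit, FIB or TEM sections are the fallback.

Average per butterfly before comparing seasons, and try two wings first, doing the spectra before any coating.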